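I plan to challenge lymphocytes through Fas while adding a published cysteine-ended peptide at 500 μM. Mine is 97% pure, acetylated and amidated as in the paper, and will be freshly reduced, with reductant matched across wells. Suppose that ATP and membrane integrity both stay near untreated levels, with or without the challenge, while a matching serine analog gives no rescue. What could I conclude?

Best answer: Whenever you take a peptide from the literature, ask whether you have the same molecule or merely the same residues. With terminal cysteines this can decide the outcome, since a motif that protects when capped can damage cells at this dose if supplied with free ends.

That reversal requires uncapped material, though, and yours carries both of the published caps. You are also using it reduced, in the cell type and dose range where it works.

Read the result in the ordinary way. Your peptide would be protecting these lymphocytes from Fas-induced death over the period measured, and that protection would depend on its cysteines.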